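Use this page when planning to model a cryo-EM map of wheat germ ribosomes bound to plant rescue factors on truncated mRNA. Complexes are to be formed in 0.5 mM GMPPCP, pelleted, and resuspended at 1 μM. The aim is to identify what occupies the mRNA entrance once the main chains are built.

1. Record every reagent's highest concentration, because the final buffer understates exposure. Anecdotal experience suggests that rabbit Pelota⋅Hbs1l complexes can show GMPPCP-like latch density even after dilution. For plants, this is unconfirmed.
2. Fit GMPPCP to compact, unconnected density before trying a homolog's flexible domain, since location alone cannot identify protein.
3. Compare any vacant-channel maps lacking GMPPCP, with matching factors and resolution, because persistent density points to something else.
4. If the fit is good and uncontradicted, report a probable reconstitution artifact, quote the assembly concentration, and infer no mechanism.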